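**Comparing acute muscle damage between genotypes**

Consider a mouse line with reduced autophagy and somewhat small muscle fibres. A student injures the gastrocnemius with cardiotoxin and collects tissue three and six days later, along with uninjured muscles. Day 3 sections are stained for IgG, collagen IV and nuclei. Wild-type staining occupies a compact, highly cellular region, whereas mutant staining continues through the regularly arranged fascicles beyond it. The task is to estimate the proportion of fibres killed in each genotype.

IgG uptake records a breach of the sarcolemma, which need not be fatal. Even internalised dystrophin can return to the membrane. A simple positive count may therefore greatly overestimate mutant death.

Score whole sections blind, taking background intensity and normal size from uninjured muscle of the same genotype. A positive fibre is *leaky* when it retains normal size, shape and peripheral nuclei and lacks surrounding infiltrate. It is *necrotic* when infiltrating cells encircle or enter it, and it is then typically small or irregular. Divide each count by all fibres in the section and multiply by 100. Report regenerating and unclassifiable fibres separately, along with lesion area and necrotic fibres per unit of that area.

The day 6 tissue tests the interpretation. A surviving zone contains full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin. A replaced zone contains small, centrally nucleated fibres expressing embryonic myosin. IgG disappears in either case.

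This behaviour rests on limited evidence and its mechanism is unknown, so it should be verified in each new line.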